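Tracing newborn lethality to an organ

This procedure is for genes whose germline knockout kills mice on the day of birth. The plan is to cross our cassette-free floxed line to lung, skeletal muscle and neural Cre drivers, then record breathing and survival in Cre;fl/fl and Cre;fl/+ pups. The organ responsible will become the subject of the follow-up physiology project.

1. Score Cre-negative fl/fl littermates first. Crossing Cre;fl/+ with fl/fl already supplies them. If the floxed allele is lethal by itself, every driver will seem to identify a vital organ, because Cre;fl/+ controls have a wild-type copy to protect them.

2. Count genotypes before birth, at birth and at weaning, since cassette removal does not guarantee viability. With one cassette-free Lhx5 allele, homozygotes have null-like forebrain defects without Cre and are rare after weaning. Nobody knows how many lines behave similarly.

3. Stain for the protein in all three organs before damage appears, using stage-matched fl/+, fl/fl, Cre;fl/+ and Cre;fl/fl embryos. RNA can persist where protein is undetectable, and one healthy organ cannot vouch for the others.

4. Genotype affected Cre-negative pups for the deleted allele, which a Cre-carrying parent can transmit. If it is absent, record the floxed allele as impaired and credit Cre only with additional defects.

5. If Cre-negative homozygotes have normal protein and survival, pursue the lineage whose deletion kills. If they die just as the conditional mutants do, assign no organ and try another allele before starting the physiology.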